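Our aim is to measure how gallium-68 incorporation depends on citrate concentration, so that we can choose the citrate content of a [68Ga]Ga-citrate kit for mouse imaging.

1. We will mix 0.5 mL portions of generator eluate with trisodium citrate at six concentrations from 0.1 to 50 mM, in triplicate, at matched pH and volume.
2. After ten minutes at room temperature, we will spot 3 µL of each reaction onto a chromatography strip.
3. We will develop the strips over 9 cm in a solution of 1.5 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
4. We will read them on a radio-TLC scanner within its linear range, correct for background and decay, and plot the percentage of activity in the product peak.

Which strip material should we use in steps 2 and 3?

The developing solution works out to about 0.11 M acetate and 0.10 M acetic acid, so I expect a pH near 4.7. It contains no citrate. Once a spot starts moving, the complex loses the conditions in which it formed, and gallium citrate is labile enough that it may give up its metal during the run. I therefore need a strip that competes for gallium as little as possible.

Silica-impregnated glass fiber is the familiar choice, and its speed is attractive with a 68-minute half-life. But surface silanol groups can bind gallium. That hardly matters for a tightly caged complex, whereas here it could pull metal away from citrate and leave activity at the origin or in a trail. I would expect the greatest loss at low citrate, giving a convincing concentration curve that partly measures competition with the strip. That could lead to more citrate in the kit than it needs. Ordinary silica plates share this risk, and alumina would probably be worse because it also binds citrate strongly.

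Cellulose paper has some binding sites, but should compete much less. It runs more slowly, although decay during development affects all the gallium species equally and so will not distort their proportions. Matched pH and volume, together with a linear scanner response, deal with the other obvious sources of a false trend.

My remaining doubt is the acetate, which is itself a weak gallium ligand. Hydrolyzed gallium should stay at the origin, but acetate could carry some unincorporated metal up a weakly binding strip, where it would look like product. Results differ between labs on whether this happens on paper. I am fairly confident that paper will preserve the complex better, and less sure that the separation will be clean at the lowest concentrations.

I would use plain cellulose chromatography paper, such as Whatman No. 1, expecting gallium citrate near the front. Before the full series, I would run citrate-free eluate at the same pH, volume and incubation time, and go ahead provided its activity stays clear of the product region.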